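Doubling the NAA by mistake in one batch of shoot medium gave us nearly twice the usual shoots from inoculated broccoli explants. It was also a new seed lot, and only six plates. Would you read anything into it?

Yes, enough to repeat it deliberately, though I wouldn't change the protocol yet. The effect is plausible, since a little more auxin can promote division at the cut edge. Infection can also raise the NAA requirement in Chinese cabbage, and broccoli may be similar, so a medium tuned on uninfected explants could be supplying too little. But seed lot alone can shift regeneration that much, as can ordinary variation between runs.

First look at the plates you have. A gain across all six is more convincing than one or two exceptional plates, and more explants responding matters more than extra shoots on the same few. If any of the new seed went onto normal medium, that is your quickest check.

Then I'd run it this way.

1. Test both seed lots at normal and double NAA, keeping BA constant. If the old seed is gone, the new lot alone will still answer the NAA question. Add four times NAA if you have room, to see whether shoots keep increasing or callus and roots take over.
2. Make all the media from one base batch and the same hormone stocks. Check the record of the mistake too, in case the BA or final volume was also off.
3. Use at least six plates of about ten explants per treatment, inoculated from one culture and distributed at random. Treat the plate as the replicate, and shuffle the shelf positions.
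4. Include a couple of uninoculated plates without selection at each NAA level, to see whether regeneration improves generally or only after infection. Choose your working level from the inoculated plates, even if the uninoculated ones prefer less.
5. At four to six weeks, score explants with shoots, then reporter or PCR positive shoots per starting explant, since extra shoots may just be escapes.

If double NAA wins in both lots and again in a second run, adopt it, provided the shoots elongate and root normally. If the new lot wins at both levels, reserve plenty of it and store it cool and dry. Keep the shoots from the accidental batch either way, as any confirmed transformants are perfectly usable.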